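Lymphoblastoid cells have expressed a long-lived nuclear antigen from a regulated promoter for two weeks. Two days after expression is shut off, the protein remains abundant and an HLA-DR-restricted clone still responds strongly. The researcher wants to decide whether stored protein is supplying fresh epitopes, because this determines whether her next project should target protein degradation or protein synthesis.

**Does continued recognition prove fresh supply?** No. Old surface complexes may simply persist.

**How can she clear them?** Although class II is considered resistant to short washes, she can use pH 3.1 citrate/phosphate for 20 minutes on ice. She should treat 48 hours after shutoff, neutralise, wash, reculture and fix successive samples alongside unstripped controls.

**What would implicate stored protein?** Recognition would start near antigen-negative background and then return substantially without renewed expression. Evidence covers few epitopes, so she should check survival and stimulation by peptide-pulsed stripped cells.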